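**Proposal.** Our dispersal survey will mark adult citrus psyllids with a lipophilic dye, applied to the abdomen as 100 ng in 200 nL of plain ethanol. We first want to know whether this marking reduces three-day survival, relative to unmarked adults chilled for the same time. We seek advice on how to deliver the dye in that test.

**Review.** Chilling injury is the obvious concern, but both groups are chilled equally.

More interesting is that a substance will be judged harmless after application to the outside of a barrier. Agents that cannot get in look inert, as when a signal-boosting radical does nothing for fungal wall spectra until ground with the sample, probably for lack of access. Likewise, a dissolved lipophilic insecticide can seem inactive on psyllids until 0.01% Tween-80 is included, probably because it crosses their wax poorly.

That misleads, however, only when the question is what a compound could do if well delivered. Yours is whether this particular marking procedure kills. The dye may well stay on the surface, but it will do so equally in the survey. Apply it exactly as the survey will, at 100 ng in 200 nL of ethanol with nothing added, and compare survival at three days.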